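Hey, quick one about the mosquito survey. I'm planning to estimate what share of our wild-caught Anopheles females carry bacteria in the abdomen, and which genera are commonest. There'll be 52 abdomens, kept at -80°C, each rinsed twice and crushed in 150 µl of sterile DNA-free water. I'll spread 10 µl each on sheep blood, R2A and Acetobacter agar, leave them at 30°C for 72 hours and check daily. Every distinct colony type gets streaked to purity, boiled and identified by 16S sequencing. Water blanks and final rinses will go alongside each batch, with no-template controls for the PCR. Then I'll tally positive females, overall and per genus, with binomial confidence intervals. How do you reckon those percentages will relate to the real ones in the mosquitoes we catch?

Plating and picking colonies was developed for fresh material containing plenty of living bacteria that grow readily in air. It relies on cells surviving until plating, growing on the chosen media and being numerous enough to appear in a small aliquot. Frozen mosquito abdomens meet these conditions only partly.

Survival is the first difficulty. Freezing at -80°C preserves DNA, but without cryoprotectant, freezing and thawing followed by crushing in water can kill a large share of cells. Tissue offers some protection, yet the Gram-negative bacteria typical of Anopheles guts generally fare worse than spores and Gram-positive cocci. Losses therefore change the apparent ranking as well as the total.

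Growth is also selective. These media suit many common residents, including Enterobacter, Serratia, Pseudomonas and Asaia, so recovery should be useful. However, anaerobes, intracellular symbionts and slow or fastidious organisms will be missed, and fast growers can cover small colonies. Picking by appearance can also merge similar-looking genera.

Numbers matter because each plate receives one fifteenth of an abdomen. With 15 surviving cells of a genus that grows on only one medium, the chance of missing it is roughly 37%, whereas with 150 it is negligible. Wild females vary in load by orders of magnitude, so heavily colonised ones will still score positive while lightly colonised ones drop out. Clean blanks and rinses address contamination but reveal none of these losses.

The percentages will most likely understate true carriage, overall and for many genera, perhaps substantially, and the ranking will favour freeze-tolerant, easily cultured organisms. Binomial intervals, roughly ±14 points near 50%, do not include that bias. The results should be reported as bacteria recoverable under these conditions. Estimating actual carriage calls for 16S qPCR and amplicon sequencing on the remaining homogenate, with extraction blanks, while culture would improve by plating larger volumes from fresh abdomens crushed in saline.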